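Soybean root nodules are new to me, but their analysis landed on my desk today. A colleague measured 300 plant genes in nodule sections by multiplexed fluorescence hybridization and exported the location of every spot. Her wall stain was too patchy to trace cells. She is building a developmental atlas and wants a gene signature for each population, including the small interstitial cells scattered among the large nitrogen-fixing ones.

These data arise one molecule at a time, as probes light up a fraction of the transcripts from a limited panel. A square the size of an interstitial cell therefore samples its markers sparsely. That is probably why independent component analysis (ICA) on tiny squares can return lone genes. Squares near 40 µm let markers rise and fall together, and ICA can unmix the neighbors they include.

I cannot assume that width transfers to large, vacuolated plant cells, so I will compare grids of 10, 20, 30, 40, 60 and 90 µm. After removing squares with fewer than five transcripts, I will apply sctransform to all genes and request 100 components from FastICA. I will orient each with its most extreme weight positive and require kurtosis above 3.

Next I will z-score the loadings within each component and count genes with |z| ≥ 3. Where the shares of components with one such gene, or at most three, shoot upward, the grid is too fine. I will work well above that point, provided vascular bundles remain distinct, and check that interstitial cells show several coherent markers.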